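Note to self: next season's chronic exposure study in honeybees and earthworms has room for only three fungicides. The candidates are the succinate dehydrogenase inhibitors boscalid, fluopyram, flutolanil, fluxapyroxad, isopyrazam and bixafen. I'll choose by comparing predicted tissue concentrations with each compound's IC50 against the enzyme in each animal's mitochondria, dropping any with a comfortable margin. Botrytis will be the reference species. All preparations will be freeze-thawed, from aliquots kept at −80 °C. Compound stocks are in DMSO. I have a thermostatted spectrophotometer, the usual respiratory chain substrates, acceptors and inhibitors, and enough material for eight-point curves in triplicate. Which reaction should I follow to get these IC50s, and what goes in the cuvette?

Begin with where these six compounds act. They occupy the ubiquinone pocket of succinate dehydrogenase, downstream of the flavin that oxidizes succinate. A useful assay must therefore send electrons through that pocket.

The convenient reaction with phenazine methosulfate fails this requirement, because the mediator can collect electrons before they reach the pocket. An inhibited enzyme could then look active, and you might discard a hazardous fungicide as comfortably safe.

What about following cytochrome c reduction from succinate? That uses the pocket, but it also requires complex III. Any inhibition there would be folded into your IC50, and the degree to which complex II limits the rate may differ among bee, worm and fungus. Those complications matter, but consider how the numbers will be used. Each IC50 will be set against a concentration in an animal, where the fungicide competes only with native ubiquinone. Bypassing complex III with decylubiquinone and a dye adds a second competitor, so more fungicide should be needed to halve the rate. That risks false reassurance, by an amount that these facts cannot predict for any species. The cytochrome c route needs no such supplement, and its complications can be checked.

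I would therefore measure succinate:cytochrome c reductase on endogenous quinone alone. Suspend the mitochondria in 20 mM phosphate at pH 7.5 with 0.1 mM EDTA, 10 mM succinate, 3 µM rotenone and 0.5 mM cyanide. Leave out antimycin, since complex III must work. After preincubation, add fungicide at matched DMSO, let it equilibrate, and start with 50 µM oxidized cytochrome c. Record the rise at 550 nm, subtracting a blank containing 20 mM malonate.

Adjust the preparations to similar starting activities. Also titrate each compound with 20 mM glycerol-3-phosphate as substrate, and report that both complexes may contribute wherever the two IC50s are close. I am confident in this choice, although the results describe the pathway and are not binding constants.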